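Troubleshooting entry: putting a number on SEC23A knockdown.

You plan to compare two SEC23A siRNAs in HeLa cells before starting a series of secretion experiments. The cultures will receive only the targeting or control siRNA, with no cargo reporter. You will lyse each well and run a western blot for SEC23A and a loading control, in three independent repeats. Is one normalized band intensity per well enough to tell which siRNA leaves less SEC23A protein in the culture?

A band on a blot arises from the combined protein of all the cells in the lysate. Its intensity, corrected for loading, therefore reports the culture's average SEC23A level, with differences among cells merged before measurement.

Merging cells causes trouble in a related experiment. When HeLa cells overexpress VSVG at varied levels, SEC23A knockdown reduces surface transport more in the bright minority than in the modest majority. A pooled transport value then understates the defect in bright cells, and treatments need to be compared within bins of cargo fluorescence.

Your cultures contain no reporter, so there is no spread of reporter expression to conceal an effect and nothing to bin by. You are also asking about the amount of protein left in the whole culture, which is just what a lysate measures. The ordinary bulk analysis is right.

1. Harvest control and knockdown wells at the same time, and load equal amounts of total protein.
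2. Probe with an antibody that distinguishes SEC23A from its paralog SEC23B, and probe for the loading control.
3. Use exposures in which both bands lie in the linear range, without saturation.
4. Subtract local background from each band, then divide the SEC23A signal by the loading control signal in that lane.
5. Divide each siRNA's normalized value by the control value from the same repeat. This gives the fraction remaining, and one minus that fraction is the knockdown.
6. Compare the two siRNAs across the three repeats, showing the individual values along with their mean.

The result describes protein depletion and does not measure a transport defect. If your later experiments follow variably expressed cargo in single cells, check the effect across expression levels at that stage. For the present comparison, use one normalized value per well and choose the siRNA that consistently leaves less SEC23A.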